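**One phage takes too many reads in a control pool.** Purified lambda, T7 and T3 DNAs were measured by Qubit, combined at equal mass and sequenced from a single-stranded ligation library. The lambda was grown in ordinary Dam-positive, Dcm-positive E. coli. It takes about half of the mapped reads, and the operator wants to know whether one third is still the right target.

Keep one third as the target and investigate the excess as an ordinary pooling or processing fault.

A surplus would be predictable if the pool held DNA with glucosylated hydroxymethylcytosine, such as T4's. Qubit appears to read that material about threefold low, so extra goes into the tube, and single-stranded ligation returns roughly two to three and a half times a small nominal share. None of these three phages has that chemistry. Dam and Dcm methylate only a small fraction of lambda's bases, which gives no grounds for a dye correction.

Work through the usual checks:

1. Warm and gently mix each stock, since long DNA can be sampled unevenly.
2. Repeat the Qubit readings with fresh standards.
3. Review the dilution arithmetic and avoid very small pipetting volumes.
4. Check whether the mapping filters discard reads shared by the related T7 and T3 genomes.
5. Remake the pool and compare each read share with that genome's Qubit mass divided by the total.

If the imbalance persists with verified inputs, examine fragmentation and library preparation.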